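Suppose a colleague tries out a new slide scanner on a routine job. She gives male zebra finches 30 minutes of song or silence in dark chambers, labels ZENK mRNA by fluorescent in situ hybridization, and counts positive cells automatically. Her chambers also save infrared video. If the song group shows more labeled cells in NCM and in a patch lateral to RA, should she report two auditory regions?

She should have the videos scored blind to the sections, then compare only awake, still listeners with awake, still controls, using one stillness rule. Song can set finches hopping even in darkness, and hopping itself induces ZENK lateral to RA. However accurately the scanner counts, her original comparison can mix hearing with movement. NCM is established as auditory, but the patch counts as hearing-responsive only if still listeners exceed still controls there. She should analyze movers separately and, if only they show the patch, add a movement-only group before assigning it a function.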